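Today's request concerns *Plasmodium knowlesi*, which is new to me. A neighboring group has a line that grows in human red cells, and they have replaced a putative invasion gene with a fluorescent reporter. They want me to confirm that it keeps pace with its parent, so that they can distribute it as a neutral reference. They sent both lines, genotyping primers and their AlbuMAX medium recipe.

I can't certify neutrality from that recipe alone. In *P. falciparum*, AlbuMAX can conceal a ligand knockout's heavy cost in human serum. I don't know whether that carries over, so I'll check directly. Each line will spend two cycles separately in 0.5% AlbuMAX II and in 10% compatible, non-immune serum. Then I'll run replicate 1:1 competitions in both at once, sampling each of this species' shorter cycles. With reporter fraction p, I'll compare the slopes of ln[p/(1−p)] against cycle. Any claim of neutrality will name the media tested.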